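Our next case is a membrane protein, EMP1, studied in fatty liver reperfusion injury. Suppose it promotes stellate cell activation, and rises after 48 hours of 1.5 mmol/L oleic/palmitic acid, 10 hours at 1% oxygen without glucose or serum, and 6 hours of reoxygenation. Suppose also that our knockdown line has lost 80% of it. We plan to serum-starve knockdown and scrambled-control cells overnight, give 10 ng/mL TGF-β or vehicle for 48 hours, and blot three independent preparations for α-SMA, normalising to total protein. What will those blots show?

Let's start with what connects the two treatments. EMP1 rose after fat loading, oxygen and glucose deprivation, and reoxygenation, but we are now stimulating with TGF-β alone. Could that shortcut give us unrepresentative EMP1 levels and hide its contribution? It may well give different levels. To erase the comparison, though, EMP1 would have to be nearly absent without injury, or act only through a pathway that TGF-β bypasses. A measurable 80% knockdown suggests that there is protein to lose, and TGF-β is a central driver of stellate activation, including after liver injury. We also don't need TGF-β to induce EMP1 for existing EMP1 to support the response. The shortcut therefore limits what we can say about reperfusion, but is unlikely to remove the difference between lines.

Next, we should ask whether α-SMA has room to move. Stellate cells on plastic are already partly activated, so our vehicle lanes will have a band. If that baseline were maximal, TGF-β would add nothing. However, serum starvation followed by 10 ng/mL for 48 hours usually gives a detectable increase, and knockdown could lower the baseline too. Normalising to total protein also allows for differences in cell yield without relying on a cytoskeletal loading control.

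So we expect the strongest α-SMA band in scrambled cells given TGF-β, at roughly one and a half to three times their vehicle level. The knockdown cells should show less α-SMA after TGF-β, with a vehicle band similar to or somewhat below that of the scrambled control. Suppression will probably be partial, because a fifth of the EMP1 remains and Smad signalling should still operate, and we cannot turn 80% knockdown into a percentage fall in α-SMA. That pattern would support a contribution of EMP1 to TGF-β-driven activation, while its role during fatty reperfusion injury would need the knockdown tested in that model.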